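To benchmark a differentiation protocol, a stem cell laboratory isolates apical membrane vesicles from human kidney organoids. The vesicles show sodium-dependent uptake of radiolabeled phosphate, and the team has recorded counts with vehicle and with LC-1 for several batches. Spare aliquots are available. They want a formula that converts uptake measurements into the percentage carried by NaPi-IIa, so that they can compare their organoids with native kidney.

Start with what puts phosphate on the filter. Counts in NaCl contain a sodium-independent background plus three sodium-driven terms: A from NaPi-IIa, B from NaPi-IIb/c, and R from non-SLC34 carriers. Counts in KCl estimate the background. With vehicle, the difference is therefore V = A + B + R.

LC-1 is known as a NaPi-IIa inhibitor, but it acts on all three SLC34 proteins. At full block, its corresponding difference is P = R. The existing data thus fix only A + B, and batches with very different NaPi-IIa activity could look identical. In native human vesicles, B is roughly 20–40% of V, enough to as much as double an adult NaPi-IIa estimate. Its size in these organoids has to be measured.

Removing A alone resolves the ambiguity. The selective inhibitor BAY-767 does so, leaving S = B + R. It follows that A = V − S and B = S − P.

Obtain the terms as follows.

1. The terms must be rates, so establish the linear phase, starting with ten seconds at 25°C and pH 7.4.
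2. Block must be complete, so titrate each inhibitor from 1 nM to 100 µM, where solubility ends, and inspect the plateaus.
3. The equations must describe the same material, so divide each batch among vehicle, BAY-767 and LC-1. Run triplicates in both salts, all containing 1% DMSO.
4. Take each treatment's NaCl minus KCl difference. Calculate 100 × (V − S)/V for NaPi-IIa, 100 × (S − P)/V for NaPi-IIb/c, and 100 × P/V for the rest.
5. Verify that V ≥ S ≥ P within error, and that both drugs spare sodium-independent phosphate uptake and sodium-dependent leucine uptake.

Any A that escapes BAY-767 is miscounted as B, while any B it inhibits is miscounted as A. Selectivity evidence comes from expression systems, so check your working dose against individually expressed transporters. SLC34 activity that escapes LC-1 inflates R. Nothing in these equations separates NaPi-IIb from NaPi-IIc or identifies the remaining carriers.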